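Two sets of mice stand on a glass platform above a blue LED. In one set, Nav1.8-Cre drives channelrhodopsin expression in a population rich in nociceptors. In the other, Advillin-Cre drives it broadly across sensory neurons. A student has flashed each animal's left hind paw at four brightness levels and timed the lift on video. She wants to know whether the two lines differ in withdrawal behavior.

Withdrawal latency depends on both which afferents fire and when they fire. Abrupt light synchronizes them, so varying flash brightness alone can conceal differences between populations. Gradual light spreads recruitment out, possibly letting touch input inhibit nociception, though that mechanism is untested. If withdrawal is delayed on only some trials, an animal's spread can grow while its median barely moves.

It follows that she should test both waveforms and measure both properties. Alongside flashes, she gives each mouse at least seven identical ramps, I(t) = Imax × t/(15 s), then compares per-mouse medians and SD/mean between lines.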